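A cell biologist naturally expects an inhibitor of fluid uptake to leave cells holding less fluorescent tracer. In fly cells, however, Latrunculin A slows the tracer's release as well as its entry. Given several minutes of labelling, treated cells catch up with controls, and a large defect vanishes.

Immunologists can likewise find normal macrophage numbers in the inflamed abdomen of a mouse whose macrophages move poorly, perhaps because slower recruitment is offset by slower exit. Both measurements record a net balance, which cannot by itself reveal the rate of entry.

Consider a worked case.

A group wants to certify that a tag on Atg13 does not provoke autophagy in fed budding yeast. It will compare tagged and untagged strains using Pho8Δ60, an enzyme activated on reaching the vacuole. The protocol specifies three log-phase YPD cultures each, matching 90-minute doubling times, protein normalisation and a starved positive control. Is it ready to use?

This protocol also takes a balance for a rate, and a fast outflow keeps any balance low. Activated enzyme is the counterpart of tracer or macrophages, and the outflow is probably dilution by growth. In a simple model, these cells hold only about 2.2 hours' worth of delivery. The analogy is incomplete, since nothing need differ in the strains' outflow: shared dilution shrinks their difference while background persists. The starved control barely divides and cannot test this. A tag that does provoke autophagy might thus be certified harmless.

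The protocol needs an arrested comparison, because a negative from dividing cells is inconclusive. Whereas the tracer problem calls for a shorter measurement, this one calls for longer accumulation. Split cultures at OD600 0.3 and give one portion 200 mM hydroxyurea, which stops division without inhibiting TORC1. Follow OD to confirm slowing, and harvest at four and eight hours. Accept the tag only if both arrested strains remain at baseline.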